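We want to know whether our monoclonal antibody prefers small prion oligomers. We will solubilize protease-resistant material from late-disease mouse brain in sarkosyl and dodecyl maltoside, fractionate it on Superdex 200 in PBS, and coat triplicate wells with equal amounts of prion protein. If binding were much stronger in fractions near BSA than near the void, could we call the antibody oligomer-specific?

That claim uses elution order as a stand-in for size, in a run where the sample leaves its solubilizing medium behind. Under those conditions, a late fraction can contain whatever stuck to the column along the way, however big it is.

Your two pools might therefore both hold large multimers, with the later one also rich in detergent. A difference in coating or epitope exposure could then be mistaken for a preference for oligomers.

So binding alone would not support the claim. Detergent-treated prions can emerge near BSA, probably because they adsorb until the trailing micelles dislodge them, and those micelles can make light scattering falsely agree. Although small oligomers can dominate early infection or freshly amplified material, late-disease particles like yours are mostly hundreds of kilodaltons to megadaltons. Reports from different labs are mixed, so check the actual antigen.

Sediment the load and both pools through sucrose velocity gradients beside monomer and size standards. Match each sample's density to the top of the gradient, and include a gradient with detergent. Treat the pools as different size classes only if sedimentation separates them, with the late pool staying near the top. Otherwise, report binding by elution volume alone.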